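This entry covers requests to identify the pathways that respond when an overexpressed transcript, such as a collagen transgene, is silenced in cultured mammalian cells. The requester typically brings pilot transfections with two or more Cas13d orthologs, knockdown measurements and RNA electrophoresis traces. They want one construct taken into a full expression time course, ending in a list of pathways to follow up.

1. Choose the enzyme first, because collateral damage can masquerade as pathway responses.
2. Keep candidates regardless of rRNA fragments. Cleaner hfCas13d sometimes produces them, while DjCas13d can disrupt hundreds of genes without any.
3. Transfect each with untargeted mCherry and targeting or non-targeting guides, in triplicate, to expose bystander loss.
4. At 48 hours, divide each enzyme's background-subtracted targeting fluorescence by its non-targeting fluorescence. At similar knockdown, take the ratio nearest one, because reporter loss tracks transcriptome disturbance for abundant targets.
5. Confirm by pilot RNA-seq before the time course, because supporting evidence is limited.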